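Anything added to an experiment brings ordinary properties along with the interesting one, and a control that leaves it out removes both.

Overproducing a protein in a fruit fly's clock cells can shift activity between day and night. Unrelated proteins can do so too, possibly because making them burdens the cell. The parental flies used as controls make no extra protein, so the shift looks specific.

Similarly, mast cells in marrow cultures take up staining antibodies regardless of target, probably through their granules. A control tube lacking those antibodies cannot show this, and the cells are assigned to the wrong lineage. In both cases the control needs a comparable but irrelevant substitute.

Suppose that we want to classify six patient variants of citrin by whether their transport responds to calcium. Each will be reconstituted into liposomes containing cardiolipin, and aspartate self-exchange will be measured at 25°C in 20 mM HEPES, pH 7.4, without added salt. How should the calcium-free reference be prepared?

The tempting reference, EGTA alone, is another control by omission, and would credit calcium sensing with whatever divalent ions do in general. Their counter-charge on anionic lipids corresponds to the burden of expression or the stickiness of antibodies. Without it uptake can vanish, apparently because the membrane is destabilised. Every working variant could then be classed as calcium-responsive, although normal citrin needs no calcium when magnesium is present.

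Unlike an irrelevant antibody, the substitute here belongs in both conditions, since both sets of membranes need it. Reconstitute with 5 mM EGTA and about 3 mM MgCl₂, then hold free magnesium near 1.5 mM in all assay, column and wash buffers. For the calcium condition, add about 6 mM CaCl₂, match free magnesium and readjust the pH. Run the transport domain alone alongside the variants. If it responds similarly, their response cannot be assigned to the sensor.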